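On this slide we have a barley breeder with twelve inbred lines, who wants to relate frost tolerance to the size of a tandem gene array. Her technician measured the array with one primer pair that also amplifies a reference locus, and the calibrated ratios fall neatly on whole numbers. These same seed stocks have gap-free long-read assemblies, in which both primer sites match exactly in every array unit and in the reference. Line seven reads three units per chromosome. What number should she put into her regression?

She should put in three. Let's go through why that is safe.

A ratio assay counts the copies its primers can amplify. When you have uncharacterised material, some copy may carry a variant under a primer and contribute no product at all. Pseudogenes are especially prone to this. You get a lovely integer, you get it again tomorrow, and it is too low. That is why an unconfirmed result from one primer pair normally needs cautious wording.

Now look at what we know about these plants. The assemblies run right through the arrays, they come from the very stocks she tested, and every primer site is intact. A single reference genome from some other variety would not have told us that. Here, the variant needed to hide a copy is absent.

So she checks her standards and replicates as usual, assigns the nearest integer, and regresses frost tolerance on copy number. Her methods should mention that the primer sites were verified in all twelve lines. She has no reason to order extra assays or to write "possibly four."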